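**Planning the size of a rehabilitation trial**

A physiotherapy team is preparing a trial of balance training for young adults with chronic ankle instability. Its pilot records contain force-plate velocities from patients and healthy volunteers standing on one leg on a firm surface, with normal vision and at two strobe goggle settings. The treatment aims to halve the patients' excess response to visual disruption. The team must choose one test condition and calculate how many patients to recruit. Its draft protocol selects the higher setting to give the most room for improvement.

Strobe goggles that lengthen the opaque interval while holding the clear interval constant flicker more slowly as they block more vision. A higher setting therefore need not expose a larger deficit. This matters for recruitment because sample size varies with the inverse square of the effect: half the deficit requires four times the patients.

Begin by calculating occlusion as opaque / (clear + opaque) and frequency as 1 / (clear + opaque). With 0.1 seconds clear, opaque intervals of 0.1 and 0.43 seconds give 50% at 5 Hz and 81% at 1.9 Hz. Keep these as separate categories.

In this stance, healthy sway usually levels off by about half occlusion. Patients may respond equally or more strongly to the faster setting, so their excess response could nearly vanish at the slower one. Support for this reversal is limited, and the pilot records should be used to check it. Neither pattern can be presumed for gentler occlusion, moving tasks or other patients.

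Specify total or mediolateral velocity before looking, and convert it to 100 × (condition − baseline) / baseline. Test the group-by-setting interaction two-sided before combining settings. Within each group, review raw velocities, presentation order and failed trials, whose repetition adds both practice and fatigue.

If the order was fixed, repeat the pilot with counterbalancing, including several settings and eyes-open and eyes-closed stance. Any claim about mechanism requires independent control of frequency and occlusion, or flicker-free dimming. If foam is added to increase difficulty, cross every surface with every setting.

Finally, choose the setting with a dependable patient excess, which may well be the faster one. For 80% power at a two-sided 5% significance level, each arm needs about 16 × (SD / difference)² patients. Here, the difference is half the excess, and SD is the standard deviation of patients' percent change at that setting. Use a cautious estimate, because selecting the best pilot result tends to exaggerate it.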